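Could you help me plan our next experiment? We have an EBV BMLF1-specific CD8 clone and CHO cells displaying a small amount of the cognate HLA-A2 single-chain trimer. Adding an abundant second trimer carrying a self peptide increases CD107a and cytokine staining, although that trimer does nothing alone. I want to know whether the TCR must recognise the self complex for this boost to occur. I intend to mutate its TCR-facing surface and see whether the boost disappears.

Your conclusion depends on a mutation that removes recognition while preserving abundance. The customary K66A could mislead you either way. A surviving boost might reflect leftover recognition, while a lost boost might reflect reduced surface expression, which tethering the peptide does not reliably prevent.

1. Choose V152E, numbered on the mature heavy chain. It can silence unrelated TCRs while sparing CD8 function, although the evidence extends to just two specificities.
2. Introduce it into the BMLF1 trimer first, since the self trimer has no activity of its own to lose. After three hours with your clone, CD107a, IFN-γ and TNF must all equal the untransfected baseline, including with high-expressing stable cells matched to wild type. Otherwise, screen other helix substitutions.
3. Transfer the validated change to the self trimer. Compare agonist alone, agonist plus wild-type self, and agonist plus mutant self, holding agonist constant and matching the self-trimer levels.

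A preserved boost suggests that normal TCR recognition of the self complex is unnecessary. Activation assays cannot exclude very weak binding, so word your claim accordingly.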